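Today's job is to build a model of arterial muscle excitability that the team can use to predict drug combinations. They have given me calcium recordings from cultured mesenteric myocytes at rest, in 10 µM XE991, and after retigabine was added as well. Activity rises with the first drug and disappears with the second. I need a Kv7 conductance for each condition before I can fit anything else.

Entering zero for XE991 would force me to invent another retigabine action, and every later prediction would inherit it. A small value might suit Kv7.4, which is strongly inhibited and scarcely rescued. With Kv7.5 in the channel, about half the conductance can remain, and the opener can take it above control.

So I need subunit qPCR, supported by staining. Provisionally I'll scale conductance by u = 1/(1 + concentration/IC50), taking 60 µM for Kv7.5 and 1–5 µM for the rest. For both drugs together, I'll multiply u by retigabine's fold enhancement at the modeled voltage, giving Kv7.1 no enhancement. A product around one could explain the silence.

That equation can overestimate surviving Kv7.5 current, and the literature is inconsistent, so I'll ask for clamp recordings from these myocytes in all three conditions and use those values instead. The model should predict repolarization that weakens with stronger block. I'll add a second target if retigabine still quiets real cells when their Kv7 current is demonstrably almost gone.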